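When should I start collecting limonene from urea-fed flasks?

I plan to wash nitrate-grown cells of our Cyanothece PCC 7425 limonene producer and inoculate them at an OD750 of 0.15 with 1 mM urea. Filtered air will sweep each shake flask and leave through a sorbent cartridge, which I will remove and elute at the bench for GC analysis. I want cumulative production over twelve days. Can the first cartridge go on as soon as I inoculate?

Yes. The reason people postpone collection with this strain applies to a different kind of trap. A dodecane layer placed on a dilute urea culture at inoculation lowers both growth and recovered limonene, so those cultures are given about 72 hours before the solvent goes in. Your sorbent sits in the exhaust, and you elute it away from the flask. No trapping solvent reaches the cells, and waiting would only let the early limonene escape uncounted.

Run the collection in the ordinary way. Keep airflow equal between flasks, put a second cartridge behind the first to check for breakthrough, and change cartridges on a fixed schedule. Quantify each eluate against limonene standards, add up the masses for each flask, and divide by its culture volume.

Keep the later urea feeds small, such as 1 mM on days 4 and 8, since more than 2 mM at once shortens healthy growth and reduces biomass. Connect the first cartridge at inoculation and collect for all twelve days.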